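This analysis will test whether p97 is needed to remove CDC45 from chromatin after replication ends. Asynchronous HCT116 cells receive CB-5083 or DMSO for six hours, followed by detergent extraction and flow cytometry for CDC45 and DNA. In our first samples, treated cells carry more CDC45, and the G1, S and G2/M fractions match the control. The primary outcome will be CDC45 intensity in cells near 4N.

We will first test whether treated cells advance. Inhibiting p97 appears to stall all phases together, which preserves their proportions, and stalled forks also hold CDC45. Parallel dishes will receive 10 µM EdU for 30 minutes before washout and dosing. We will harvest at zero, three and six hours, and when controls finish replicating. For undivided EdU-positive cells, we will calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Controls should climb from about 0.5 towards 1. If treated cells lag, we will not attribute their extra CDC45 solely to failed removal.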